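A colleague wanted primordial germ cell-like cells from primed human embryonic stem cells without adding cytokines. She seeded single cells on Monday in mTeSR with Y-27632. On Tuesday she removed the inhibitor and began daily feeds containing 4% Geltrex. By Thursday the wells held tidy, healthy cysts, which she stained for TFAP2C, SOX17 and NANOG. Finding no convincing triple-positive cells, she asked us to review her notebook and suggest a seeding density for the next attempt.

The usual routine is to let cells attach overnight and add matrix when the ROCK inhibitor comes out, but here that wait changes their fate. An overlay at 24 hours gives mostly columnar epiblast-like cysts or squamous amniotic tissue, without germ cell-like cells. Adjusting density or gel bed thickness does not rescue it. An overlay at about 2 hours gives amnion-like cells that induce germ cell fate in their neighbours, probably through BMP and WNT signals.

She should therefore add the matrix on Monday, while the cells still need Y-27632, and count every step from seeding.

1. Coat the wells with 1% Geltrex for at least an hour at 37°C.
2. Seed single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632, and incubate at 37°C.
3. At 2 hours, gently replace the medium with mTeSR containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. Seeding at 09:00 means overlaying at 11:00.
4. At 24 hours, change to fresh overlay without Y-27632.
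5. Renew the overlay daily, always including the Geltrex.

Spare wells should show ISL1-positive amnion-like cells by 24 hours and SOX17-positive, ISL1-negative cells at around 36 hours. By day 3, she should expect irregular, mixed cysts to make up roughly two thirds of colonies. Her tidy cysts were a warning sign.

Shape is only a proxy, so she should keep her triple stain, since SOX17 alone also marks endoderm. Yield is the number of marker-positive cells divided by all cells, and a few percent is normal on day 3.

Why timing matters is unresolved, and 2 hours is not a proven optimum. She can check her own line by overlaying parallel wells at 2, 12 and 24 hours and choosing by day 3 marker counts.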